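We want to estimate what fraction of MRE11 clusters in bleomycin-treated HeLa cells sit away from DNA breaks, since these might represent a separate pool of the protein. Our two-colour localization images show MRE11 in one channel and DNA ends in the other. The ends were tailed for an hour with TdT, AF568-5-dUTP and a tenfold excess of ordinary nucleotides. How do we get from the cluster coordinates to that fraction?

An end appears only if its tail contains dye. If each of n additions independently carries dye with probability p, a fraction (1 − p)ⁿ stays dark. Natural nucleotides apparently add much faster, so their excess makes p small, while brief reactions limit n. MRE11 at dark ends then looks break-free, inflating your fraction.

Therefore, label fresh samples with 50 µM dye-dUTP and 10 µM total dNTPs for 12 hours at 37 °C. This model is unproven, so vary time and dNTPs until background-subtracted counts plateau. Even then, missed ends may inflate the estimate.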